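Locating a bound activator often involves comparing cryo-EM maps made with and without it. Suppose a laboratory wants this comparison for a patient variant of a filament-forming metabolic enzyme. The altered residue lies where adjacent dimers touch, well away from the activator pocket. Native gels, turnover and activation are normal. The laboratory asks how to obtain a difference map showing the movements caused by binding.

A difference map is meaningful only between equivalent particles, so first establish what each sample contains. An interface variant may freeze almost entirely as dimers despite normal biochemistry, because dimers can be active and regulated, and gel oligomers need not be filaments in ice. If activator restores a few filaments, helical processing would describe that minority, and assembly changes could be mistaken for direct effects of binding.

Confirm the residue's contacts in the filament model and calculate ΔTm as variant minus wild-type melting temperature. A negative value adds to the warning without proving disassembly. Check solubility with activator, then screen each condition separately. Begin with dimer-sized blob picking, a box 1.5–2 times the dimer's length, a larger pick for pairs and no helical symmetry. Add tracing where micrographs or reference-free classes reveal filaments, and check their absence against wild type frozen at identical concentration in identical buffer.

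Populations cannot yet be predicted reliably. Once they have been observed, compare dimer with dimer or filament with filament, and report any change in assembly separately.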